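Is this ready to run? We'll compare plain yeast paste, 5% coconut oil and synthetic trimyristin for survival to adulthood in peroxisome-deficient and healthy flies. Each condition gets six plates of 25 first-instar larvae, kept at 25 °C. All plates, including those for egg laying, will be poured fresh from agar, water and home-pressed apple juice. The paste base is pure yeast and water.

Whenever a pure compound is compared with its natural source in fragile animals, I read the base recipe, because a shared stressor can interact with just one treatment. In these mutants, the preservative nipagin can erase a synthetic fat's benefit while coconut oil keeps working. Added strain on their mitochondria is probably responsible, though that remains untested.

For this to happen, the larvae must eat or touch the additive. Your base contains only yeast, water, juice and agar, so there is no preservative to interact with anything.

Go ahead as written. Treat plates as replicates, and compare each supplement with plain paste within each genotype.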